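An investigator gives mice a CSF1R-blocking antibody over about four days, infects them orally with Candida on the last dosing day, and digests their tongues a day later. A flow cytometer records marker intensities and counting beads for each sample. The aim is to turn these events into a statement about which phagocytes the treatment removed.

Each recovered count is N = (cell events / bead events) × beads added / fraction of digest stained.

Within the live CD45⁺CD11c⁺MHCII⁺ gate, that count is a sum, N = D + R + M. Here D represents Langerin⁺ dendritic cells, R represents Langerin⁻ residents, and M represents recruited monocyte-derived cells.

Experience in other organs suggests that blockade drives R towards zero. In the infected tongue, however, D collapses while R + M stays near its control value. The total therefore falls by roughly D's share alone. Gating on CD64 cannot isolate R, because these dendritic cells are also CD64-high.

It follows that each term needs its own measurement. Split the gate by Langerin and CD11b, then estimate M with Ly6C and CCR2, since recruitment could offset a fall in R. Include trypsin in the collagenase digest to recover intraepithelial D. Infection itself lowers D and raises R + M, so use infected isotype controls, and score success as 1 − D(treated)/D(control).

Support for this pattern is limited, and partial loss of R remains possible. Test it in uninfected mice with and without antibody.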